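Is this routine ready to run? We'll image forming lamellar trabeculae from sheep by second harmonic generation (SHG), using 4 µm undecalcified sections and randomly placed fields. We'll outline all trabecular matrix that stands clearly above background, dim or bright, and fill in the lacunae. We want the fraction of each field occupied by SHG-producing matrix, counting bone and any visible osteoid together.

Best answer: People will ask about biased field selection, but random placement takes care of it. What made me pause is that one signal outlines tissues of different composition, whose brightness needn't follow their content. In these sections, deep osteoid gives more SHG than mature bone despite having far fewer fibrils, possibly because mineral absorbs or scatters some of the light. Anyone ranking fibril content would get it backwards, and anyone seeking the mineralization front would need a mineral map of that same section.

You'll probably see that bright band too, but it can only mislead if you weight pixels by intensity or separate the two tissues. You count both, and each pixel counts once whichever is brighter. A mineral map would just subdivide the same total. Run it as planned, dividing the outlined area by the field area.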